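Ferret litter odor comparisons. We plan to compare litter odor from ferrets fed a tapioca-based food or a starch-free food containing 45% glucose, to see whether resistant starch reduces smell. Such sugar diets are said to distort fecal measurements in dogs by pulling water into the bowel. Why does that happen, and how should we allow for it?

Beagles on such diets get diarrhea, with high fecal pH, low short-chain fatty acids and altered microbiota. Osmotic diarrhea is the favored explanation, although lost fiber and resistant starch could also change feces. Ferrets may respond differently.

1. Pilot the glucose food, stopping for loose stools or falling intake and weight, since illness could affect odor.
2. If it fails, try pregelatinized starch and retest, as that too might fail.
3. Test several assayed resistant starch levels yourself. Fourfold differences in corn diets barely shift dogs' total fatty acids, but laboratories' findings conflict.
4. Compare odor only between tolerated foods.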